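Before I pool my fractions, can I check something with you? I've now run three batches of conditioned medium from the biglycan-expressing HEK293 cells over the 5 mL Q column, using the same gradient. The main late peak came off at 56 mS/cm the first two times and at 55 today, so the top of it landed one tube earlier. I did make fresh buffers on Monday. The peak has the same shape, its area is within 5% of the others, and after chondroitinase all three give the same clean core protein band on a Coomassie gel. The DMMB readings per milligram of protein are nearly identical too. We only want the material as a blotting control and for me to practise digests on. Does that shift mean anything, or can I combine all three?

Yes, combine all three. A shift from 56 to 55 mS/cm is under 2%, which is ordinary variation between runs. Fresh buffers or a small temperature difference could account for it, and it takes very little to move the top of a peak into the neighbouring tube. The matching shape, area, core protein band and DMMB per milligram all say you have equivalent material, and that's ample checking for a blotting control and practice digests.

1. Choose today's fractions from today's trace, so you take the same part of the peak even though the tube numbers have moved.
2. Mix the batches, then dialyse or spin-exchange into your usual digestion buffer, since the salt from the Q column can slow chondroitinase. A common choice is 50 mM Tris, 50 mM sodium acetate, pH 8, with a 10 kDa cutoff membrane.
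3. Measure protein and DMMB on the final pool so you have one set of values for the labels.
4. Freeze single-use aliquots in low-binding tubes at −80 °C. Around 10 to 20 µg is convenient for a practice digest and a Coomassie gel.

While you have it out, digest one larger portion and freeze it in small aliquots in sample buffer, alongside some undigested material. You'll then have both the core band and the intact smear ready to load on any blot.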